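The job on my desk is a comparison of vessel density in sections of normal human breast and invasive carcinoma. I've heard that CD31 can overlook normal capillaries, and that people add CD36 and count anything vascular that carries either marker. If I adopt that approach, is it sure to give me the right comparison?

No, though it's the sensible first remedy if my stain misses vessels. Lobular capillaries do have a distinct endothelium rich in CD36, and they can appear CD31-negative in sections. Carcinoma vessels stain for CD31 and seldom for CD36. Losing a larger share of normal vessels inflates the ratio.

How much I'd gain is a local question, because results depend on the lab. Most likely many of those capillaries have a little CD31, and better detection could be enough. Some CD36-only cells could also be pericytes, so I can't read a percentage of cells as a percentage of missed vessels.

I'll take a few sections of each tissue and stain for CD36 and laminin alongside CD31 at two sensitivities. Each CD36-only candidate must have a laminin sheath, backed by a lumen, single-file erythrocytes or a link to a CD31-positive vessel. I'll sample within lobules, ignore adipocytes and tally each vessel once.

Should either CD31 stain find almost the whole set, I'll use it everywhere. Should both leave real gaps, I'll count by either marker and report the share in each staining class.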